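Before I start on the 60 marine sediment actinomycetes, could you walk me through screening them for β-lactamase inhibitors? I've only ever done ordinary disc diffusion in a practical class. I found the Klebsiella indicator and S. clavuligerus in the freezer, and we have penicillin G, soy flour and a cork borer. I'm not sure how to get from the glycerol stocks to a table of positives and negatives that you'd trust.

Use agar plugs on matched Klebsiella plates, with and without penicillin. An inhibitor lets penicillin kill this otherwise resistant indicator. Practise with the controls first, and handle Klebsiella at containment level 2.

1. Streak the actinomycetes on ISP2 at 28 °C, adding artificial seawater for marine isolates, and check purity.
2. Grow dense patches on 2% soy flour, 2% mannitol and 2% agar, again with seawater. Grow S. clavuligerus without seawater, replacing mannitol with glycerol.
3. Grow Klebsiella overnight in broth at 37 °C. Add 0.1 mL per 100 mL of nutrient agar at 45 °C and pour level plates 4 mm deep, with penicillin at 0, 6 and 60 µg/mL. The usual 6 can miss weak producers even when S. clavuligerus gives a large zone, probably because partly inhibited enzyme still clears that little penicillin.
4. Check that 60 µg/mL allows even growth. If not, try 10, 25 and 50 and choose the highest giving a full lawn. Confirm that S. clavuligerus gives a clear zone.
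5. Cut 6 mm plugs on days 5, 9 and 14 and place them on fresh plates at all three levels. Always include S. clavuligerus and uninoculated seawater agar.
6. Refrigerate for two hours, incubate overnight at 37 °C and record all three diameters.

Score zones appearing only with penicillin, or at least 4 mm larger, as presumptive positives, even if only at the higher dose. Equal zones mean ordinary antibacterial activity, and no zone on any plate means none detected. Repeat from independent cultures, try negatives on a second medium, and confirm positives with a nitrocefin enzyme assay.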